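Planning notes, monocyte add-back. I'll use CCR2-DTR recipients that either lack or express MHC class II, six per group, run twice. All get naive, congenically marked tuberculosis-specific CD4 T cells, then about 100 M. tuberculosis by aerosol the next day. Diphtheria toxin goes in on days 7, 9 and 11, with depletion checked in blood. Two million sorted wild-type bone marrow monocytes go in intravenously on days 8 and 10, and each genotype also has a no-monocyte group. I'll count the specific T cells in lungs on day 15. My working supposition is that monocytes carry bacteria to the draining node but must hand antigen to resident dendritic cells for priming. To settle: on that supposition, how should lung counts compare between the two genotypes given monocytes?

Consider first whether enough monocytes will arrive in both hosts. A mouse has roughly a few hundred thousand circulating inflammatory monocytes, so two million is several times that pool, even if only a small fraction reaches the lung. They circulate for roughly a day, and doses on days 8 and 10 cover the usual start of bacterial transport, around days 9 to 11. Lacking the toxin receptor, they will survive the later injections.

Could delivery fail specifically in the knockouts and mimic failed priming? That would require a severalfold defect, yet recruitment and migration depend on chemokines and adhesion molecules, not host MHC class II. The missing endogenous CD4 response contributes little this early, and rejection of the donor cells would probably take longer than the few days they need. Plating nodes from a satellite group around day 12 would confirm delivery, but I would expect it to be comparable.

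The other clock belongs to the naive T cells, which must wait about 11 days without the survival signals that class II provides. Their attrition generally takes weeks, and even a rough twofold loss is small beside the tens-fold or greater expansion and lung recruitment that follow priming. Priming around days 11 to 12 leaves time for several divisions and early lung entry by day 15, although counts will still be rising.

On your supposition, lung counts should be much higher in the class II-expressing recipients given monocytes, clearly exceeding their no-monocyte group. Class II-deficient recipients should stay near their own no-monocyte baseline, because the bacteria arrive but the resident dendritic cells cannot present the antigen to CD4 T cells. Comparable rescue in both genotypes would instead suggest that the donor monocytes can prime directly.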